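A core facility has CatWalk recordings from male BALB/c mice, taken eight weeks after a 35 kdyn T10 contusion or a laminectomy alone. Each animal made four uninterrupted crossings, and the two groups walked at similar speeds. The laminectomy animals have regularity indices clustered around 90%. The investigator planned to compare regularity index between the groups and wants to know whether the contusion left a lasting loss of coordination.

Start from the footfalls. A normal step sequence uses each of the four paws once, in a recognized order. If a crossing contains P placements and N normal sequences, then 4N placements belong to orderly stepping, so

regularity index = 100 × 4N / P.

Injury adds missed or extra steps, which lowers N relative to P. Writing S for the sham mean and I for the injured mean, the detectable effect is D = S − I.

It follows that the index works only if shams have orderly stepping to lose. In A/J mice, S can lie near 50%, so mild injury may leave D near zero, and paw-support patterns make better outcomes. Here the mice are BALB/c and S is about 90%. The index has ample room to fall, and the planned analysis stands.

Average the four crossings for each mouse, compare injured animals with their concurrent shams by a two-sided test, and report D with its confidence interval. A clearly lower index in the injured group indicates a lasting loss of coordination.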